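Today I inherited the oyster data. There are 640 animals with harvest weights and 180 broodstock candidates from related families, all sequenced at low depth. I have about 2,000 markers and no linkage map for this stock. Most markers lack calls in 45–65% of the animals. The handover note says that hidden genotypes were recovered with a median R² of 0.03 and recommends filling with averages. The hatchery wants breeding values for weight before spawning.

I need to be clear about what that 0.03 measures. It is 1 − sum((true − imputed)²)/sum((true − mean)²), so it tells me that single calls are recovered badly. The hatchery needs predictions, which draw on relationships across all markers. Averages would drag every oyster toward the middle, while weak imputed signals might add up. That explanation is unproven, but the advantage over means tends to be largest in very gappy data, where recovery looks most hopeless. I will not reject imputation on this number.

First I will fix the test that decides things. I will save repeated cross-validation folds for the 640 weighed animals and run GBLUP on mean-filled genotypes. Its correlation with held-out weights will be my baseline.

I will keep markers missing up to about 70% and stack all 820 animals, plus any genotyped relatives, with weights excluded. From a mean-filled start, I will go from the fullest marker to the emptiest. Each gets a 100-tree random forest regression of its observed calls on the other markers, and its gaps get the fractional predictions. After each round I will compute sum((new − old)²)/sum(new²). At the first increase I will go back one round, and otherwise I will quit at ten.

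If time runs short, expectation maximization or nearest neighbors across markers should be far quicker, although neighbors recover little without a partner marker at r² of 0.5 or more.

Every version, including any stricter marker filter, then faces the saved folds. I will also look within subpopulations, since differences between them could flatter the pooled correlation. The best weight predictor supplies the breeding values, and any later trait gets its own comparison.

I am borrowing from cereal evidence with mostly random gaps. Oyster gaps may be nonrandom, so my folds could show no benefit. Either way, I will label filled calls as estimates.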